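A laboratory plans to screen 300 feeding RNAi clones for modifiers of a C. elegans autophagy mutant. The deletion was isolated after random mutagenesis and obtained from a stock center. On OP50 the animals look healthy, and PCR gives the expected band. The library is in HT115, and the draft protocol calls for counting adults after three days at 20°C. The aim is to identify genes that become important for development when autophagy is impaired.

The strain must first be validated on the food used for screening. A background mutation can be almost harmless on OP50 and severe on HT115 without any knockdown. The stock RB2355 carries such a mutation in the copper importer gene chca-1, whose loss roughly doubles development time on HT115. Neither PCR of the intended deletion nor healthy growth on OP50 would reveal it.

1. Plate bleached eggs of the stock and wild type on OP50 and pure empty-vector HT115. Purity is essential, because even 1% OP50 can mask the defect. Time three replicates of over 50 animals to mid-L4, allowing at least five days.
2. Test an independent allele alongside them, ideally a CRISPR deletion in the laboratory's wild type. If a comparable null grows normally while the stock lags, suspect the background and consider screening with the new allele.
3. To keep the original allele, outcross it and establish several homozygous lines. A second mutation at recombination fraction r survives n selected meioses with probability (1 − r)^n. Six meioses give about 2% for an unlinked mutation but 74% at 5 cM.
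4. Retest every line on pure HT115, keeping siblings on OP50. Choose lines that carry the deletion and match the independent allele. Normally growing homozygotes, or slow lines lacking the deletion, indicate a separate cause. Uniform delay may still reflect linkage.
5. If delay persists, try 10 µM copper chloride. Rescue suggests copper deficiency without identifying the gene. Map and sequence the lesion, confirm it by transgenic rescue, and genotype both loci to select recombinants. Supplementing the screen would merely conceal it.
6. Now set the scoring time. Compare each clone with the same genotype on empty vector, and confirm hits with the independent allele.

The evidence comes from one gene in one stock, so the problem's frequency is unknown and other cases may not involve copper. A dietary phenotype shared by independent alleles and rescued by the intended gene belongs in the baseline.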